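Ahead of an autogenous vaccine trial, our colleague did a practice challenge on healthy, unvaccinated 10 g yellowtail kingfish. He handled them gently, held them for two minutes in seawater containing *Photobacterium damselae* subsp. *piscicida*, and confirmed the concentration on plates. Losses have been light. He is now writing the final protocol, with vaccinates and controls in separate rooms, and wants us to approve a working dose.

Most people would reach for a stronger bath, but that is likely to waste another batch of fish. The obstacle appears to be entry through healthy skin. Anywhere from 10⁴ to 10⁷ CFU/mL, short exposures kill few intact kingfish and show no dependable trend.

We recommend that he seek permission to anesthetize the fish and place a 1–2 mm scalpel cut on each tail directly before immersion. Only then is dose worth tuning. He should run the four tenfold concentrations across that range, each with roughly 20 cut fish over duplicate tanks, and adopt whichever produces 60–80% mortality. Uncut comparison fish will let him verify an effect that has had little testing. In the main trial, vaccinates and controls need the same cut from a blinded operator, although this may conceal protection in the skin. If permission is refused, intraperitoneal injection also gives a dose response.

The separate rooms are unnecessary, as unhurt fish seldom pick up the disease from companions. He should mix marked groups equally and keep cut, unexposed sentinels both inside and outside the shared water.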